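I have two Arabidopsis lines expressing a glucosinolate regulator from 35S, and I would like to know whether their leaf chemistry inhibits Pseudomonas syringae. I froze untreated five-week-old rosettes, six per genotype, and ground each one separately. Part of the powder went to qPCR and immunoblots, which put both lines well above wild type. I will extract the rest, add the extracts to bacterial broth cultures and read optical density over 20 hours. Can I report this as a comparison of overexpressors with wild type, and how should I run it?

Yes, your existing measurements support that description. Healthy-leaf values become doubtful when the phenotype comes from living leaves infiltrated with Pseudomonas. There, 35S output can drop, hold or climb within about a day, and induction of the native gene can cancel the transcript advantage. Findings vary between labs for unknown reasons, so such experiments need their own check against infected wild type at each scoring time.

Your bacteria meet only an extract. The leaves were frozen untreated, and you measured expression in the very powder you will extract, so go ahead as planned.

1. Extract equal masses of powder in equal volumes, keeping plants separate, and filter-sterilise the extracts.
2. Add a dilution series of each to cultures at the same starting density.
3. Include solvent-only cultures, plus extract blanks without bacteria to correct for colour.
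4. Randomise well positions and record growth for 20 hours.
5. Compare the blank-corrected area under the growth curve for each line with wild type, treating each plant as one replicate.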